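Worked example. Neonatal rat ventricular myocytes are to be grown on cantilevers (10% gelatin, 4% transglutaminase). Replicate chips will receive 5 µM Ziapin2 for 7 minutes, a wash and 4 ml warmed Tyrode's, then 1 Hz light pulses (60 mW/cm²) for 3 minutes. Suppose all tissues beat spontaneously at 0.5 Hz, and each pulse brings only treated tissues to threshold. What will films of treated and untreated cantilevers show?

Ziapin2 partitions into cell membranes, where light-driven isomerization changes capacitance and perturbs the membrane voltage. Each pulse brings treated tissue to threshold, producing an action potential and a contraction that bends the cantilever. Pulses arrive every second, well after the refractory period has ended but before the next spontaneous beat, which would take two seconds. The light therefore takes over the rhythm.

Could Ziapin2 retained in the gelatin stimulate the cells independently, by heating? A gel a few tenths of a millimetre thick holding 5 µM dye would absorb roughly 1% of the light or less. That would warm it by only about a hundredth of a degree per pulse, and even tenfold enrichment would fall far short of the rapid rise of several degrees needed for thermal excitation. Any dye leaching out would either be diluted into 4 ml or enter membranes and act by the intended mechanism. Retention does not change the prediction.

Untreated tissues receive the same light but are not brought to threshold, so they keep their own rhythm.

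During illumination, films will show **treated cantilevers bending once per flash at 1 Hz, about 180 times in three minutes, and untreated cantilevers continuing at about 0.5 Hz, roughly 90 times, without locking to the flashes**.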